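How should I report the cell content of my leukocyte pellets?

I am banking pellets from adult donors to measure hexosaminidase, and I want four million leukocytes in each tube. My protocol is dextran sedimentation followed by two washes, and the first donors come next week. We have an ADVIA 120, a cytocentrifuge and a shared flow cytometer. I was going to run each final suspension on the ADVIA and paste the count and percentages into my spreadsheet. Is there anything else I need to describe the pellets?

Best answer: Yes, you need a separate differential. The ADVIA classifies cells by myeloperoxidase, which neutrophils release during even gentle isolation. They then stain weakly and some are counted as monocytes, with or without a flag. If a sample held 60% neutrophils and 6% monocytes, misreading one neutrophil in ten would double the monocytes. That is only an illustration, since the evidence comes from one laboratory and establishes no error rate.

1. Before adding dextran, run the whole blood and save its count and differential as the donor's values.
2. Isolate gently, keeping the timing constant and the spins few.
3. Take the suspension's total from the baso channel, which uses nuclear features and is unaffected. Divide the cells wanted by this concentration. At eight million per mL, for example, you would dispense 0.5 mL.
4. Ignore the suspension's automated percentages. Get the composition from a stained cytospin or flow cytometry with lineage markers. Choose flow if monocytes matter, because a 400-cell count measures a 6% fraction only to about ±2.3 percentage points.
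5. Multiply each fraction by four million, and note which method supplied it.

To see the effect yourself, put the blood and suspension plots side by side. Degranulation moves the neutrophil cloud left on the peroxidase plot while the baso pattern stays put. The baso polymorphonuclear fraction should roughly equal your neutrophils plus eosinophils, though that channel cannot distinguish monocytes from lymphocytes.

Whole-blood percentages are a cheaper option after dextran, but they assume all cell types are recovered equally. Rely on them only if they agree well enough with cytospin or flow in your first donors, and never for density-separated fractions.

Finally, expect some lysosomal enzyme to be lost too. Express activity per leukocyte, because residual red cells supply most of the protein, and read it beside the differential, because monocytes and granulocytes carry more activity than lymphocytes.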